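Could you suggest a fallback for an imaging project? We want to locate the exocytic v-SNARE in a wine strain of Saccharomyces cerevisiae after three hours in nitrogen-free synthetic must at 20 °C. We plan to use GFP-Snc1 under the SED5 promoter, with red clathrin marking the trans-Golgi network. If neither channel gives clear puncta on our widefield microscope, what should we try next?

I would reconsider the labels before the microscope. Both earned their reputations in well-fed cells, and each is being asked to represent something larger, a pair of paralogs in one case and an organelle in the other. Under stress, a representative can fade while the thing it represents persists.

In laboratory yeast starved in potassium acetate, weakly expressed GFP-Snc1 goes diffuse in over 95% of cells, yet GFP-Snc2 remains bright on a remodelled trans-Golgi network. That difference is unexplained. Golgi PI4P also falls, and clathrin comes off. Your strain and medium differ, so I can only suspect the same, but two blank channels could persuade you that a surviving compartment had dissolved.

Build a matching SNC2 strain, with a single N-terminal GFP at its own locus under the SED5 promoter. In both strains, replace clathrin as your marker with an integral membrane protein, preferably Drs2 with three C-terminal mCherry copies. Image them side by side during growth, then early and late in starvation, counting cells with foci in each colour. If the suspicion is right, Snc2 and Drs2 should keep puncta where Snc1 loses them. In that case, confirm that the two overlap and continue with Snc2.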